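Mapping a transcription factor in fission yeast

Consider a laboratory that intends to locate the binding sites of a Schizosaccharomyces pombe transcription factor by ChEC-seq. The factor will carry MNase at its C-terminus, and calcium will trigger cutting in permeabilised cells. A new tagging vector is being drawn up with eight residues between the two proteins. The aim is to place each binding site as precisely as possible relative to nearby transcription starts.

The vector should start with the standard 33-residue linker, including its triple FLAG tag. A shorter tether seems likely to focus cutting, but in budding yeast it can leave the pattern essentially unchanged or, according to bench experience, remove detectable cleavage altogether. Whether fission yeast behaves likewise is unknown, which is a reason to test any short fusion before relying on it.

The test needs three sequence-verified strains, carrying the long fusion, the short fusion and free nuclear MNase expressed at least as highly as the factor. DNA is collected from permeabilised cells before and 2.5 minutes after adding 2 mM calcium chloride, and examined on a gel.

When both fusions produce more smearing than the free enzyme, either may be sequenced. When only one does, that fusion is chosen. When neither does, expression, permeabilisation and longer digestion are checked, after which the other terminus is tried.

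A claim of tighter cutting requires a comparison of sequenced profiles. A laboratory that cannot run the gel should build its vector with 33 residues.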